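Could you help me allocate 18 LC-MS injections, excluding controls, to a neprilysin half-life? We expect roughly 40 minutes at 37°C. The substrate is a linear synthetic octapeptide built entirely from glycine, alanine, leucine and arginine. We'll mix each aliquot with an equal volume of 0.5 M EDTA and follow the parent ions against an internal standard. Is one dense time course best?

Digestion in the autosampler queue would be most people's concern, but your EDTA stops this metalloprotease.

Any schedule also assumes that one mass represents all the surviving substrate. Tests tied to one version of a target undercount when other versions arise, as routine brain tests for prions miss mice with deposits only in the spinal cord. In peptide assays, oxidation can shift uncut molecules to a heavier mass and shorten the apparent half-life, however many replicates you run.

That takes a readily oxidized residue, chiefly methionine, or others such as cysteine or tryptophan. None of your four building blocks oxidizes appreciably in an ordinary incubation, so the parent ions will serve.

Spend the injections on three independent reactions, each sampled at 0, 15, 30, 50, 80 and 120 minutes. Fit each normalized decay separately, and report the mean half-life and its spread.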